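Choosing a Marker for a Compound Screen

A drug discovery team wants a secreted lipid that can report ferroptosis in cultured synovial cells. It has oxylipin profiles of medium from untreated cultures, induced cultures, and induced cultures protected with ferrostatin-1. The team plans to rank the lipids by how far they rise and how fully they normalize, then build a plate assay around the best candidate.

That ranking could produce a screen for compounds that merely lower everyday prostaglandin synthesis, as ferrostatin-1 itself can. Before choosing, repeat the profiling with inhibitor-only cultures and incubated cell-free medium included. Retain lipids whose induced level surpasses both untreated cultures and cell-free medium, since the others may just track lost uptake. Then rank by the interaction, log(induced/untreated) minus log(protected/inhibitor-only). Advance candidates whose confidence interval lies above zero and whose protected level is near the inhibitor-only level. Matching the untreated level is not enough to qualify a marker.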